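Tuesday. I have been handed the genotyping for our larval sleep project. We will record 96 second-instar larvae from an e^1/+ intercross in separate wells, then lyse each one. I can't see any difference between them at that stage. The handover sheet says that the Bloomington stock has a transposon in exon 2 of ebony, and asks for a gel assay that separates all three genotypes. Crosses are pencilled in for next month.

I would normally flank the insertion and look for an enlarged or missing band, but e^1 can give a wild-type-sized product there. I could end up calling all 96 larvae wild type when about 72 carry the allele. An internal primer would still leave homozygotes looking heterozygous.

Not every lab's results agree, so I'll amplify from our dark adults first. A normal band ends that design.

Since we only need ebony loss, I'll propose e^11 now. I'll tile amplicons across the gene, sequence the one shortened by its roughly 500 bp deletion, and flank the breakpoints. That should give 850 bp for wild type, about 350 bp for mutants, and both for heterozygotes. Single heterozygous larvae must show both bands, and the intercross should approach 1:2:1. I'll check loss by western, because e^11 can have elevated mRNA without detectable protein.

Sleep effects may differ between these alleles, even in direction. The crosses must wait for about six generations of outcrossing, and I'll want RNAi confirmation.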